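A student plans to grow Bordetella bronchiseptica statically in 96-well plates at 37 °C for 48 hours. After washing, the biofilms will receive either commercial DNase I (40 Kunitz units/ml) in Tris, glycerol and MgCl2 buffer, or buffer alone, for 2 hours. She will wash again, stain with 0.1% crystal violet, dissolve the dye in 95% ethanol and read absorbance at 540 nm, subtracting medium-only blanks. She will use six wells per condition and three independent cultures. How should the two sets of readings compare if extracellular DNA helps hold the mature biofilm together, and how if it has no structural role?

Crystal violet reports the material that remains attached after washing. Both sets of wells grow identically for 48 hours and receive the same buffer and handling, so a difference should arise from what the enzyme preparation removes in the final two hours.

If a drop in staining were wrongly credited to DNA, the step hidden from the buffer control would be the action of something else in the enzyme vial. Pancreatic DNase I can carry traces of protease, which could cleave adhesins. However, 40 Kunitz units/ml corresponds to roughly 10–20 micrograms of protein per millilitre, so even 0.1% contamination would supply only about 10–20 nanograms per millilitre. That is unlikely to strip an established biofilm in two hours, and growth inhibition has little opportunity to change the accumulated biomass. A protease-free grade makes the concern smaller still. Blocking the effect with EDTA would be ambiguous because chelation itself disturbs biofilms, so a second, unrelated nuclease would be the better confirmation.

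The opposite error would be a false negative because the enzyme was inactive or the DNA was shielded. Magnesium is supplied, trace calcium is usually sufficient, and the dose is ample for accessible DNA, so outright failure is unlikely. Shielding within a mature matrix could make removal incomplete, but would have to be nearly total to hide a major structural role.

If extracellular DNA helps hold the mature biofilm together, the DNase wells should give clearly lower blank-corrected absorbance at 540 nm than the buffer wells, because digestion releases cells and matrix into the wash. Some staining should remain, since polysaccharide and protein also contribute. If DNA has no structural role, the two sets should read about the same, with at most a slight drop from the loss of dye bound to DNA itself. The planned comparison is suitable for distinguishing these outcomes.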